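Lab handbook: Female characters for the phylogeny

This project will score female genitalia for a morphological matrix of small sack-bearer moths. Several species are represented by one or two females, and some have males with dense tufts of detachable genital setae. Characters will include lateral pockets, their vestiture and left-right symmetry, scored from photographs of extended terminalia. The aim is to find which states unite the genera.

1. Photograph every female retracted, before cleaning. In Micrallo minutus, a pouch packed with loose setae sheds most of them on extension, so an extended view alone misrepresents its contents. Your species may do likewise.

2. For the first females holding setae, repeat that view after handling in fluid and again after slow extension, counting shed setae each time. This locates any loss. Extension is probably what expels them.

3. If setae escape, first try recording the contents ahead of that step and collecting them in labeled left and right vials. You will need them to decide what to score.

4. Compare their length, thickness and shape with setae of both sexes, using separate tools and dishes, and search the pouch for sockets. The loose setae of M. minutus likely come from the male, and coding them as female vestiture could group species by their specimens' mating histories.

5. Score symmetry from the walls of both pouches. The pair in M. minutus is symmetrical even when only one is filled. Enter structure in the matrix, and put loose contents in the specimen notes.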